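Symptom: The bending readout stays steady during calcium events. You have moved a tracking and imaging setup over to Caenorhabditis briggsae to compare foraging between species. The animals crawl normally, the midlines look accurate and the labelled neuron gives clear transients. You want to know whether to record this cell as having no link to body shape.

Recording a negative now could miss an exchange between undulation and turning, whose opposing changes can disappear in a combined readout and elude signed or phase analyses.

Compute principal components from wild-type C. briggsae angles. Treat each frame's two-component reconstruction as undulation and everything left over as turning. Add up the absolute angles in each, then average these amplitudes separately around transient peaks during forward travel. Both may still be steady. Support for this approach comes from C. elegans, so confirm that your reconstruction shows travelling waves and that the leftover tracks path curvature.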